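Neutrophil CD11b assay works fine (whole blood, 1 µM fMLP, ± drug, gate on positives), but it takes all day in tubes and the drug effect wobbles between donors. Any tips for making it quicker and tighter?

Move it into a 96-well deep-well plate, and read CD11b median fluorescence on all neutrophils instead of gating on positives. Resting neutrophils are already CD11b-positive, so percent positive hides much of the response.

I'd also lower the fMLP, because 1 µM is saturating and can swamp inhibition. Run a curve from 0.1 nM to 1 µM in a few donors and pick roughly the EC80, often around 10 to 100 nM. If donors differ widely, run a short curve for each and compare the EC50 shift with drug.

Preincubate 50 µl blood with drug for 15 to 30 minutes at 37 °C, add fMLP by multichannel, and stop in ice water after 10 minutes. Stain cold for 20 to 30 minutes with a CD11b and CD16 master mix, add 1 ml lyse/fix, wash once and use a plate loader if you have one. Gate on CD16-bright, high side scatter singlets. Preparation should take about two hours.

Keep the anticoagulant, DMSO concentration and time from draw constant, ideally starting within an hour, since CD11b creeps up as blood stands. Run duplicates and calculate percent inhibition between each donor's unstimulated and fMLP vehicle controls. Making up the drug and agonist plates before the blood arrives helps both speed and consistency.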